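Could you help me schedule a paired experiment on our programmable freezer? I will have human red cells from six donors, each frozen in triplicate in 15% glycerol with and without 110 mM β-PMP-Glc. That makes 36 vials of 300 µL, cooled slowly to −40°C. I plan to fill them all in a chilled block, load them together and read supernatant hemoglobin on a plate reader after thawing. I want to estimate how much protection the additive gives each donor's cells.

Filling a chilled block and loading it all at once is the usual way to run a freezer, but here it discards the benefit you want to measure. With 110 mM β-PMP-Glc, freezing straight away or after up to 10 minutes on ice leaves only about a fifth of the cells intact. After 5–10 minutes at room temperature, expect about half, against roughly a third in glycerol alone. Simply filling all 36 vials on the bench is no solution, because survival falls again with a 30-minute wait.

Build the schedule around the warm incubation.

1. Make each donor's six vials a separate freezer run. Label them and have the chamber ready before mixing anything.
2. With cells and solutions at room temperature, bring three vials to 15% glycerol and three to 15% glycerol with 110 mM additive. Alternate the two kinds, finish within a minute and note each mixing time.
3. Leave them on the bench, and load them eight minutes after mixing the first. Every vial will then have had seven to eight minutes.
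4. Nucleate at −5°C, hold for five minutes, cool at 1°C/min to −40°C and move the vials to −80°C.
5. Thaw at 37°C, pellet the cells and read the supernatants alongside a fully lysed portion of the same suspension at the same dilution.
6. After subtracting blanks, calculate percent intact as 100 × (1 − supernatant absorbance / total lysate absorbance). Subtract each donor's control mean from that donor's additive mean.
7. Measure methemoglobin as well, since any free para-methoxyphenol can oxidize nearly all the hemoglobin while leaving cells whole.

Stagger the donors so that nobody's cells sit in additive waiting for the instrument. Mix the next six vials only when the chamber is ready again, and give them the same timed stay on the bench.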